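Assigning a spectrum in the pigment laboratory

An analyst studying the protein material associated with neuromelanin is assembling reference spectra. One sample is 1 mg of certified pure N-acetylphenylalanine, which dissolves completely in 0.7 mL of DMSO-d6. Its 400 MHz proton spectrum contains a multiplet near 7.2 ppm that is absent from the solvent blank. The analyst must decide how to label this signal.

Dismissing the multiplet as contamination would discard the compound's own aromatic protons. Suspicion is warranted for first extracts of neuromelanin, where only about 5% dissolves and loosely associated traces mimic pigment signals at this shift. Such samples require repeated extraction of the pellet and diffusion measurements. Here, a pure compound has dissolved entirely, so there is no pellet and no selective enrichment of traces. One spectrum and a blank suffice. Exclude solvent and water peaks, check that the multiplet integrates to five protons against the three acetyl protons, and assign it to the phenyl group.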